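A marker can seem exclusive simply because its other owners were never surveyed. I've just read two examples.

Heart-lining cells grown from stem cells are commonly sorted by two surface proteins that blood-vessel cells in the dish also carry. The resulting expression profile blends both cell types under one name.

Primers trusted to detect a single diatom genus also recognise a cold-water outsider in Arctic samples. Filtering by product size doesn't remove it, so the species count rises unless products are independently identified.

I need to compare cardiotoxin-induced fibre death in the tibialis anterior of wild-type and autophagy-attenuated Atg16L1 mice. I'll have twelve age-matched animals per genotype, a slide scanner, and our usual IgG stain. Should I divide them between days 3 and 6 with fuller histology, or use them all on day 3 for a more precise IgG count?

The second design rests everything on one identifier in unusual tissue, where any other population sharing it will pad the count. My equivalent of the vessel cells and the stray diatom is the fibre that leaks but lives. More mice would only sharpen an overestimate of mutant death.

I'll divide them. In this line, fibres throughout most of a section can take in IgG and displace dystrophin inward, yet seemingly survive. On day 3, I'll label positives leaky when size and shape are normal, nuclei peripheral and infiltrate absent. On day 6, I'll check the corresponding region for full-sized survivors versus small, centrally nucleated, embryonic-myosin-positive replacements, since losing IgG alone would fit either fate.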